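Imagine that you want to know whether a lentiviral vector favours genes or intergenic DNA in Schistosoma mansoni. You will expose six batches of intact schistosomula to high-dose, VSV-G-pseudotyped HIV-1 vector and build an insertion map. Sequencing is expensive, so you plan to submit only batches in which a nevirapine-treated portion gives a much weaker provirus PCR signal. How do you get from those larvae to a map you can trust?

Start by changing that selection rule, because it could throw away every good batch you have. In these larvae, nevirapine does not detectably lower the signal. Neither does AZT, nor the integrase inhibitor 118-D-24. Yet when you sequence drug-free larvae, integrations are there. We don't know why the drugs fail, so your best bet is evidence that does not depend on them.

First, split each batch. Give one portion active, DNase-treated vector, and give the other the same dose heated at 65°C for two hours. Measure early and late cDNA at 24 to 48 hours. The heated portion should be close to background, and if it isn't, suspect leftover plasmid. Remember that heat can also stop entry, so you have not yet excluded DNA brought in by intact particles.

Second, preamplify between the vector and abundant host retrotransposons, using two independent anchor sets. Follow with vector-specific qPCR, and divide the preamplified copies by the copies in equally diluted, unamplified DNA. Send for sequencing the batches in which active vector clearly beats heated vector.

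Third, filter your reads. You want the vector end plus at least 30 uniquely mapped host bases, at mapping quality 30. Remove duplicates and merge sites within 250 bases. A batch with no junctions should make you think of carryover or unintegrated DNA.

Fourth, pick out the junctions where the final CA of the long terminal repeat runs straight into host DNA. That is the mark of integrase, and you should budget for only about a tenth to show it. The others might be integrase events with unclear boundaries, host repair or library artifacts, so pooling them could distort your map.

Now compare the fraction of sites inside genes with the fraction for random, equally mappable positions. Draw your conclusion about preference from the CA junctions in heat-sensitive batches, and show the remaining sites separately.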